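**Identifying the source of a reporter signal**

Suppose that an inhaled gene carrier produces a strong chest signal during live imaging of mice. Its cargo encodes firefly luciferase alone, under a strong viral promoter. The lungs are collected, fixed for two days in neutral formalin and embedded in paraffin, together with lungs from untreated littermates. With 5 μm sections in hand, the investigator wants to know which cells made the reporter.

Most people would begin by immunostaining, and here they would be right.

Going straight to antibodies can waste effort when cells are packed with a fluorescent protein. TagGFP2 and mScarlet can remain visible in paraffin lung sections, so they deserve an initial look after simple dewaxing, rehydration and DAPI mounting, before retrieval heat can erase the signal. Such survival is inconsistent between laboratories and should be checked against a stained adjacent section of known positive tissue.

This cargo, however, encodes only luciferase. Its light comes from an enzymatic reaction requiring luciferin, ATP and oxygen. There is no reporter fluorescence to preserve, so proceed with the ordinary stain.

1. Select treated and untreated sections, an extra section that will receive no primary antibody, and a known positive if available.
2. Dewax in xylene and bring the slides through graded ethanol to water.
3. Perform the retrieval recommended for an anti-luciferase antibody validated in paraffin sections, then let the slides cool.
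4. Block with serum from the secondary antibody's host species.
5. Apply the primary antibody at its validated dilution overnight at 4°C.
6. Wash, incubate with fluorescent secondary antibody for about an hour in darkness, and wash again.
7. Mount in antifade containing DAPI and photograph all slides at one nonsaturating exposure.

Score cells whose staining clearly exceeds that of the same structures in untreated lung. The section without primary antibody reveals background from the tissue and the secondary. Assign positive cells by position and shape, adding a cell-type marker where their identity is uncertain.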